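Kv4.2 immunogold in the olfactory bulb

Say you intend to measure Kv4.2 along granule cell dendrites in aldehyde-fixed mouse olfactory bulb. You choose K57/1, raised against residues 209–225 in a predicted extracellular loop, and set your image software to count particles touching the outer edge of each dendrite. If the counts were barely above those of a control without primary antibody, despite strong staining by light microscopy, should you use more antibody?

Look at the inner edge of the membrane before changing the concentration. In aldehyde-fixed intercalated neurons of rat and mouse amygdala, K57/1 specifically labels the cytoplasmic side, and an outer-edge count misses that signal. Whether the same happens in the olfactory bulb is unproven, so begin without assuming either side.

1. Prepare a pilot in which antibodies can reach both surfaces. A starting recipe is 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution, followed by cryoprotection and freeze-thawing of the sections.
2. Apply K57/1 at 2.5 μg/ml and detect it with silver-enhanced gold. Switch off the software's outer-edge filter, and record inner and outer particles per micrometer of membrane separately.
3. Treat bulb sections from a Kv4.2 knockout identically. This shows which particles depend on the channel.
4. Label adjacent wild-type sections with the antibody to residues 454–469 of the C-terminus at 1.6 μg/ml. Compare the distributions, since agreement between antibodies raised against separate regions supports specificity.
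5. If K57/1 gold lies on the inside, confirm this on SDS-digested replicas of tissue fixed with 1% formaldehyde and the same amount of picric acid. Inspect both faces. Cytoplasmic labeling corresponds to the P-face, and replicas provide a test with different weaknesses from those of sections.

Gold that remains equally dense in the knockout is background, wherever it sits. If neither side carries knockout-sensitive gold, move on to reagent penetration, enhancement and antibody concentration.

An inner-side result would tell you where to count without establishing the channel's topology or the epitope being bound. If that labeling is lost in the knockout and agrees with the C-terminal antibody, keep your concentration and reset the software to count the inner edge.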